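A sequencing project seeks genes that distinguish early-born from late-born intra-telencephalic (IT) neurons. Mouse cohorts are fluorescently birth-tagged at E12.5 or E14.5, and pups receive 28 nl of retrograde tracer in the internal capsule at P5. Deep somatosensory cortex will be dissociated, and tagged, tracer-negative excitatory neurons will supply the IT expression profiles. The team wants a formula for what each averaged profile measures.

The 28 nl injection matters: it labels mainly E13.5-born neurons and misses the non-callosal E12.5 cohort. Mean expression among negative cells is pA + (1 − p)B, where p is the IT share, A is IT expression and B is other cells' expression. At E12.5, p appears close to zero, so the supposed earliest IT profile mostly measures B.

Recovering A requires p near one. Saturate the corpus callosum with tracer at P5, while transient IT axons persist, and sort tracer-positive tagged cells from the opposite hemisphere at P10. Expect few from E12.5, and use E13.5 as the early cohort.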